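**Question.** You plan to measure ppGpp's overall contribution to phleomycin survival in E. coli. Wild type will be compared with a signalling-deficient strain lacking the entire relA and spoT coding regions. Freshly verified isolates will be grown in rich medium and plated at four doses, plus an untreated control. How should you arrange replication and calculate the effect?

**Model answer.** A disabled system serves as the zero here, which can mislead if it retains activity. A "light-insensitive" sensor mutant, for instance, can still switch during long illumination. Similarly, the traditional ppGpp Site 1 allele of RNA polymerase understates that site's protective role, possibly because its surviving guanine pocket still binds.

Such leakage needs something left to do the work. RelA and SpoT are the cell's only ppGpp synthases, and both genes are gone, so this baseline is a physical absence.

I would therefore use it directly. I would grow independent cultures on at least three days, plate both strains together, normalise to untreated counts, and report the difference in log survival at each dose with its confidence interval.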